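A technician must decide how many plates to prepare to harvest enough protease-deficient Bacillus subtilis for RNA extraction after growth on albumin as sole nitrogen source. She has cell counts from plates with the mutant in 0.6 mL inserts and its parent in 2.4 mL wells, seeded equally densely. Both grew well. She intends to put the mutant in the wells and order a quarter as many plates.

Multiplying the harvest by four would predict plenty of cells from plates that may yield almost none.

Each compartment starts with DV cells, its density times its volume. Only producers (p) supply protease, but digestion products also reach non-producers (n). If cells feed alike and exchange is fast, the share initially going to non-producers is

f = DnVn / (DnVn + DpVp).

Producers thus keep roughly 1 − f of the food while bearing the whole enzyme cost. Equal densities cancel, so her swap raises f from 0.6/3.0 = 0.2 to 2.4/3.0 = 0.8. Each producer's return falls fourfold, which can stall both strains.

Final mutant density is therefore a function Y(f), and

plates needed = cells required / (Vn × Y(f)).

Her counts supply only Y(0.2) in the original layout. She should order for that layout, or first measure Y in the new one across several ratios and albumin concentrations, following each to its plateau. That check matters because labs' findings are mixed: in other organisms, mixtures sometimes catch up with or surpass pure producers.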